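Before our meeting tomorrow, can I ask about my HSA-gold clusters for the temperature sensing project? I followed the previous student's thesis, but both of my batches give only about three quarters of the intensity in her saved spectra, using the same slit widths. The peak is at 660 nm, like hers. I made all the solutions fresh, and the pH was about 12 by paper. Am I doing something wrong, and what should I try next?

You're probably doing nothing wrong. Two consistent batches peaking at 660 nm suggest that the synthesis works, and lamp ageing, detector voltage or a different cuvette can easily explain a 25% difference from old spectra, even with identical slits.

The quickest check is to rerun something stable that she also recorded, such as a dye standard or the water Raman peak. If that's down by a quarter too, it's the instrument. Otherwise, compare quantum yields if she reported one. Match her dilution and sample temperature, since these clusters dim as they warm.

If a real gap remains, I'd try these in order:

- Check the pH with a meter, because paper is crude near 12. Try small batches at 11.5, 12 and 12.5.
- Check the actual reaction temperature, and let an aliquot run a few hours longer to see whether it's still brightening.
- Compare your HSA grade and lot with hers, and try another bottle if they differ. Check both purity and whether it's fatty acid-free, since bound fatty acids modestly brighten clusters in bovine albumin and may do so in HSA.

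Even a real 25% shortfall is unlikely to matter, because temperature sensing relies on relative changes. For tomorrow, you can report two reproducible batches with the expected peak. I'd then move on to measuring from 20 to 45 °C and back in 5 °C steps, waiting five minutes at each and normalizing to the first reading, to see whether the response is reversible.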